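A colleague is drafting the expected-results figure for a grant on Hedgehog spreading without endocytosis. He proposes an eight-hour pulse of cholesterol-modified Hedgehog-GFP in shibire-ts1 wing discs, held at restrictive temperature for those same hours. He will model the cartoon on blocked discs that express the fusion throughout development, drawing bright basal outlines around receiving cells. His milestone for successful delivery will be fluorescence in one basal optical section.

The cartoon promises a pattern that this pulse does not give. Basal outlines, of varying strength, appear alongside puncta when discs with continuous expression are blocked. When production and the block begin together, the fusion still reaches receiving cells, but it appears chiefly as puncta, and no basal membrane accumulation is visible. Extending the pulse to 24 hours does not bring the outlines into view. His milestone could therefore record successful delivery as failure.

The figure should show a cross-section of the epithelium, with dots at apical and basolateral levels. The dots may favor the apical side, but that is a judgement by eye and too slight a basis for a milestone.

In the methods, he should specify a single shift from 18°C to 32°C to release Gal80ts and inactivate Dynamin, with wild-type Dynamin and a marker supplied in producing cells. He should also budget for uninduced and unblocked controls, and for sections about 0.5 µm apart through the whole epithelium. I recommend redrawing the panel and making puncta throughout the receiving tissue the milestone.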